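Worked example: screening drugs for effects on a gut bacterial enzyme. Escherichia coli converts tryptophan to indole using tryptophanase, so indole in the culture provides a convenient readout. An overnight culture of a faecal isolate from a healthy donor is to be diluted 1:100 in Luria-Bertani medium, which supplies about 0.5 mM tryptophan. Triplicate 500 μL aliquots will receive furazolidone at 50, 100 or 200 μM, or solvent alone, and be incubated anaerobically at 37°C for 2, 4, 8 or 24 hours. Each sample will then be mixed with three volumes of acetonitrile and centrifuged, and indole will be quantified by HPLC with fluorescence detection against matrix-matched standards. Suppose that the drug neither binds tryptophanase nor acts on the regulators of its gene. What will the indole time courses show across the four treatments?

Indole should rise in the solvent control, levelling off at up to about 0.5 mM by roughly 8–24 hours, but stay near the small amount carried over with the inoculum at all three furazolidone doses. Any late recovery is most likely at 50 μM.

Why would indole fall if the drug leaves tryptophanase and its regulators alone? Furazolidone is a nitrofuran antibiotic, which bacterial nitroreductases convert into DNA-damaging products, including under anaerobic conditions. The doses correspond to about 11, 23 and 45 μg/mL, whereas susceptible E. coli is typically inhibited by roughly 1–2 μg/mL. The diluted culture must multiply substantially to make much indole, and unless the isolate is resistant, the treated cells will stop growing or die. The three treated curves will therefore largely overlap, mimicking potent enzyme inhibition.

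Measure optical density and viable counts at each time point, and repeat at doses that permit normal growth, comparing indole at matched cell density. An assay with lysate or purified tryptophanase would test enzyme inhibition directly.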